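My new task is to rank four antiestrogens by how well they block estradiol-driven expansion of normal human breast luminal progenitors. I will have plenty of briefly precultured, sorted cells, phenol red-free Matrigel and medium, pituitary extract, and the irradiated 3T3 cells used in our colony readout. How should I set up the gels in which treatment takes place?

Most people would ask about estrogenic phenol red, but these materials contain none. What I must decide is how much support to build into every well, including the reference wells. A helper that produces the measured effect on its own narrows the gap available to the treatment. Yeast researchers face this with D-serine, a supposedly idle control that at high doses extends lifespan for unknown reasons, making L-serine's benefit look smaller.

Adding 3T3 cells to my gels could create such a baseline. With hardly any estradiol gain to block, strong and weak antagonists would look alike. Fibroblasts can lift progenitor frequency nearly twofold, which probably accounts for estradiol adding only around 13% in their company while doubling frequency otherwise.

I'll therefore seed 50,000 progenitors alone per 50 µL gel, dense enough to persist, and reserve feeders for the readout. After seven days with 100 µg/mL extract, I'll withdraw it and give a week of vehicle, 10 nM estradiol, or estradiol plus each antagonist, using 500 nM fulvestrant as the benchmark.

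Since experience differs between labs, a pilot must confirm that vehicle stays near input and estradiol exceeds it. I'll also read PGR, GREB1, H19 and ESR1 at 24 hours, and maybe day seven. I expect PGR to rise, but won't fail a batch solely on flat PGR and TFF1.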